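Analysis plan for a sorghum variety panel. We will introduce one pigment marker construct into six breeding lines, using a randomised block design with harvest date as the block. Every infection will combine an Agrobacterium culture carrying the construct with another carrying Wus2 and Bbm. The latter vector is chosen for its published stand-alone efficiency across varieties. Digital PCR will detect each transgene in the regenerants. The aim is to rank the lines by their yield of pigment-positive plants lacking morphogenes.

The published efficiency comes from stand-alone use, whereas this design uses the vector as a helper. Vectors can succeed at the first and fail at the second, as limited evidence shows for Axig1:Wus2 in RTx430. Empty plots could then be wrongly blamed on the varieties.

We will therefore first split one embryo batch per line between the chosen vector and pGL190, which drives both morphogenes from PLTP. Both will accompany the same pigment culture, with single-culture controls. The endpoint will be independent, morphogene-free pigment events per 100 embryos. Digital PCR will exclude escapes and carriers, and adaptor-ligation PCR with a wild-type control will distinguish plants sharing an embryo.

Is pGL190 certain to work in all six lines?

No. It works in RTx430 and, on much less evidence, SC187. Other genotypes are not established, and single-vector rates differ about a hundredfold among genotypes, so each line gets the check.

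Where both fail, we will examine delivery, selection, embryos and the construct. The panel will use our vector if it matches pGL190, and will switch if only pGL190 works.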